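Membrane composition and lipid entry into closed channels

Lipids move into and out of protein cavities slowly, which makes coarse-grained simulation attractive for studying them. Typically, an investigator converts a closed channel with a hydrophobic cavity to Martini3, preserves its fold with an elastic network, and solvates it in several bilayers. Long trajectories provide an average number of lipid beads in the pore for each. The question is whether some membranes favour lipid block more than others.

Those averages depend on whether the pore contains water. A cavity that dewets atomistically can stay hydrated in this model, perhaps because the network prevents it from narrowing. Lipid entry may then be slight and vary with composition, whereas the dry cavity may fill similarly in every membrane. Longer runs need not correct this.

Unless the pore is known to remain hydrated, simulate every composition both wet and dry. Create the dry condition by deleting cavity water and applying V = ½k(R − r)² to water beads at distances r < R from the cavity centre, with zero potential elsewhere. Adjust R and k in short runs so that nothing else dries. Hold the backbone weakly, at about 1 kJ/mol/nm², in both conditions.

Collect tens of microseconds per condition across independent replicas. Count water, headgroups, tails and distinct lipids, and give a separate composition difference for each condition. A few headgroups amid water do not demonstrate block.

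Support for this procedure comes only from BK, so compare your counts with atomistic data where possible. Imposed drying reveals neither the frequency of dewetting nor the accompanying protein motions.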